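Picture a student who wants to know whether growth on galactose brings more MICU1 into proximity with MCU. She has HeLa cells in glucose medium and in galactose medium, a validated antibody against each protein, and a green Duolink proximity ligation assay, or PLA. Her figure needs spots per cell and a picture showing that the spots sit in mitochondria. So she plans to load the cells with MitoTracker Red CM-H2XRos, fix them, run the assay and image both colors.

What would you change? I would have her seed twice as many coverslips, because loading that dye before fixation can reduce the number of PLA spots she detects. You might say that both groups get the same dye, so the loss cancels. But uptake depends on membrane potential, which may differ between glucose and galactose. The evidence is limited, and we have no correction factor.

So one set never sees MitoTracker, and neither do its controls lacking a primary antibody. The other set gets 500 nM for 30 minutes while alive. She fixes both and runs the assay on them together.

Her numbers come only from the unstained set. She projects whole-cell z-stacks, applies one threshold chosen from the controls, and divides spots by nuclei. Her picture comes from the stained set, in single planes, since projections can create false overlap.

Finally, more mitochondria alone could mean more spots. She measures mitochondrial volume in the stained set, or uses immunofluorescence on extra coverslips if potential differs. If content changes, she also reports mean dye-free spots divided by mean content.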